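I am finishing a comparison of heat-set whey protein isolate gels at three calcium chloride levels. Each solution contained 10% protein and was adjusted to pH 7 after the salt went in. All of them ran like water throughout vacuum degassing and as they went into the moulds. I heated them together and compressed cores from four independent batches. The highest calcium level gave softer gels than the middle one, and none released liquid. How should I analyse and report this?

Compare hardness across the calcium levels in the usual way, and report the softening as a property of the gel material.

Hardness can mislead when calcium or acid turns a concentrated suspension into a weak gel before its air is removed. Bubbles then survive a brief spin and merge on heating, leaving voids that make a sound network seem weak. Your solutions were still watery under vacuum with the calcium already present, so the air could escape from all of them. You have no reason to add a separate investigation of voids.

1. Confirm from your records that core dimensions, test temperature, compression speed and final strain were the same throughout.
2. Take hardness as the peak force of the first compression. If you ran two cycles, calculate cohesiveness by dividing the second force area by the first.
3. Average the cores within each batch and calcium level. Your sample size is four, because cores from one preparation are not independent.
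4. Plot the batch means against calcium level. Avoid forcing a straight line through them, since firmness can peak at an intermediate salt concentration.
5. Run an analysis of variance with calcium level as the treatment and batch as a block. Inspect the residuals, then use Tukey comparisons to obtain differences with confidence intervals.
6. Describe the degassing, pH adjustment and heating in your methods. Matching pH after adding the salt accounts for its initial acidifying effect, and the absence of expelled liquid means that drainage did not concentrate the protein.

If the interval for the highest level against the middle one excludes zero, state that the extra calcium produced a softer gel under these conditions. Coarser protein aggregation is a reasonable explanation to discuss, but label it as an interpretation, because compression does not reveal how the proteins are arranged.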